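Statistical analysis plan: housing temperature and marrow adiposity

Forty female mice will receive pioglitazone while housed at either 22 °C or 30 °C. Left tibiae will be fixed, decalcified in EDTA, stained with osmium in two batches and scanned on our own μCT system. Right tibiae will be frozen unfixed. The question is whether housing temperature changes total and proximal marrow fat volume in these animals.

Cortical integrity will be scored before any segmentation, even though handling is routine. Tibiae with a ruptured proximal wall under-read on both outcomes, and pooling them with sound bones could hide a modest temperature effect. Distal staining will play no part in acceptance, since rupture causes no detectable loss there.

An assessor unaware of housing will review proximal cross-sections, windowed for the faint cortex, and record each bone as intact or ruptured. A broken wall is required, and canals or sparse staining will not count. Rupture frequencies will be tabulated by temperature, batch and any differences in handling.

Fat will be quantified separately above and below the tibia-fibula junction. In each region, ruptured and intact bones will be compared within temperature and batch, and distal values will be pooled if they agree.

Should an entire group be ruptured, its proximal and total values will be reported as likely underestimates and a null result as inconclusive. Adipoq and Fabp4 qPCR on right tibiae would not settle this, because pioglitazone activates their regulator, PPARγ.

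Otherwise, we will report regional sample sizes and an all-bones analysis, and draw both primary conclusions from intact tibiae.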